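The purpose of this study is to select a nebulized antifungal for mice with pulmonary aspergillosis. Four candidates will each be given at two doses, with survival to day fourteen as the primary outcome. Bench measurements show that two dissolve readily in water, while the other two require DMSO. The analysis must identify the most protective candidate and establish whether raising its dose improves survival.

The natural first choice is to put everything in 10% DMSO and subtract one sham. That leaves any solvent interaction with dose inside the estimates. For inhaled silver antibacterials, DMSO appears capable of abolishing high-dose benefit. Support is limited and may not extend to antifungals, so we will measure the interaction.

**Groups.** Soluble candidates will be given in water. The others will share the lowest DMSO percentage that dissolves their highest doses. Each vehicle will have a concurrent infected sham. Bridging arms will receive the soluble candidates in DMSO at both doses, with high doses taking priority.

**Estimates.** Benefit will equal treated survival minus matching sham survival. Interaction will equal benefit in DMSO minus benefit in water, reported by dose with confidence intervals. We will also compare shams and test a dose-by-vehicle term in a survival model.

**Decision.** We will combine rankings only if the intervals exclude a meaningful interaction. Otherwise, candidates will be ranked within vehicles, and comparisons across vehicles will be described as comparisons of formulations.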